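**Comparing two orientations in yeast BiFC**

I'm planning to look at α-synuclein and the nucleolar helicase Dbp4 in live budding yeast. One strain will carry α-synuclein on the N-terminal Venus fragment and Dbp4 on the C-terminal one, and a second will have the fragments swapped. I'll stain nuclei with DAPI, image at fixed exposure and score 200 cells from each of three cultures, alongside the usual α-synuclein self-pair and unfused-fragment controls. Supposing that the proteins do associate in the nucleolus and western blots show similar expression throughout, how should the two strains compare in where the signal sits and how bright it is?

Both strains report the same association, so Dbp4 should set the location in each. Brightness also depends on whether the tethered Venus halves can reach each other and fold. Swapping them changes that geometry and can alter each fusion's solubility, neither of which a total-protein western reveals.

The fragments also have some affinity for each other, and their assembly is essentially irreversible. Chance encounters could therefore leave fluorescent complexes that Dbp4 carries into the nucleolus. To overturn your reading, this background would have to approach the test signal. Your controls should reveal that, provided they pair each Dbp4 fusion with the complementary free fragment at comparable expression. Given a real association, I would expect background to add to the signal without changing its position.

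DAPI deserves a thought too. In live yeast it stains mitochondrial DNA readily, can label nuclei unevenly, and leaves the nucleolus relatively dark. This affects both strains alike, but a tight DAPI mask could exclude your signal. Include the adjoining region, and capture Venus first to avoid UV damage and green-emitting DAPI photoproducts.

I would expect both strains to show a nucleolar crescent or spot beside the main DAPI mass, distinct from the largely peripheral and cytoplasmic signal of the self-pair. Similar brightness is a reasonable starting expectation, but a severalfold difference would be unsurprising, and you cannot predict which strain would be brighter. Compare each with its own negative control, and treat matching localisation as the meaningful agreement, since a brighter orientation does not imply tighter binding.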